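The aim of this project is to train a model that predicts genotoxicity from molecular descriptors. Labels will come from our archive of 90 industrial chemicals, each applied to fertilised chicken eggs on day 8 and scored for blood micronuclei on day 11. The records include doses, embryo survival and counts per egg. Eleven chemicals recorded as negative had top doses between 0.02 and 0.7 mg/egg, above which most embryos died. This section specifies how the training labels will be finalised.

Those eleven chemicals will be labelled unresolved and withheld from training until retested. When lethality restricts dosing to under 1 mg/egg, a genotoxin may never reach an effective dose, as happens with benzo[a]pyrene. Copying the archived calls could teach the model that such chemicals are inactive.

Each will receive one application on day 9, with sampling kept on day 11. Because tolerance can be about two- to tenfold greater, a new range-finder will go past ten times the archived limit, solubility allowing. The main experiment will cover three or more doses up to the new maximum, retaining at least 40% viability, alongside solvent and positive controls. Daily dosing over days 8 to 10 has no established detection benefit and will not substitute.

Valid retests will supply the final labels. Clear archived positives will keep theirs, while negatives without any toxicity will require analytical proof of exposure. Since the later schedule has a small evidence base, we will fit the model with and without the retested chemicals and report both versions.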